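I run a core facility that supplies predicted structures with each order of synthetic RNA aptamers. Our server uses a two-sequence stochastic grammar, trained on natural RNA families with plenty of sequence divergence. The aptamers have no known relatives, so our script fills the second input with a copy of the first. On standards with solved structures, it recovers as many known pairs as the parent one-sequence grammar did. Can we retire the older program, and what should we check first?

Keep the older program as your default for these aptamers. You have measured sensitivity, which cannot reveal surplus pairs. Copying the input makes every position look conserved, and a model trained on natural divergence may read that as support for pairing, even within loops. Customers would get the same number of real pairs mixed with more wrong ones.

Go back to your standards, making sure both programs were trained on the same structures. For each program, divide correct pairs by predicted pairs to get positive predictive value (PPV). Then divide sensitivity by PPV to get the number of calls per reference pair. A higher ratio at unchanged sensitivity confirms overcalling. A PPV loss approaching ten points would be unsurprising, although the effect is poorly characterized beyond a few short natural RNAs, so let your standards establish its size.

Retain the copied-input run only as a control. Offer the two-sequence program when a customer has a true homolog, ideally at around 55–80% identity, because the differences then supply structural information.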